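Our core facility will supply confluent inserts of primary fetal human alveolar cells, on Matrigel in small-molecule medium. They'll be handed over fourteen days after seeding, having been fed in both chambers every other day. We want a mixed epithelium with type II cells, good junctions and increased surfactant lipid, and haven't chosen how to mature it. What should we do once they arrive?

The standard move is to air-lift a confluent layer, so the question is whether anything still needs time to grow first. Starting maturation too soon can limit a late-arising population. In these cultures, type II cells accumulate after confluence and do so better submerged, so a lift on day 3 leaves fewer.

Your inserts will already have spent fourteen days under medium, which is about when type II numbers peak. A lift at that stage maintains them.

Remove the apical medium on arrival, feed the same medium from below every two to three days, and use the cultures after 7–14 days in air.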